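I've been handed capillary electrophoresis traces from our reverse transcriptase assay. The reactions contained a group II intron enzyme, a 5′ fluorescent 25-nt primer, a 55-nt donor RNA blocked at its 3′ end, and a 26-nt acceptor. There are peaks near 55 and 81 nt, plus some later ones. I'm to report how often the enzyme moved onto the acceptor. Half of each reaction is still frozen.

What else could run near 81 nt? The enzyme can enter another donor, at its end or internally, despite the block, and entry midway would fit. Free primer initiating at a donor's end would give about 80 nt. Sharp peaks therefore won't tell me what was copied.

I'll separate the frozen material on a denaturing gel, recover regions matching all the longer peaks, and sequence them with acceptor-independent amplification. For each region, I need its peak area I, the fraction c of reads starting with a properly primed, complete donor copy, and the fraction a of all reads where that copy continues into acceptor. With U as the completed, unswitched area, including non-templated additions, my percentage is 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated and open to amplification bias, and the evidence for mixed products comes from one enzyme. I'll cross-check with no-acceptor and primer-plus-acceptor runs, looking especially near 81 nt. Until I have reads, the longer-product fraction is only an upper bound.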